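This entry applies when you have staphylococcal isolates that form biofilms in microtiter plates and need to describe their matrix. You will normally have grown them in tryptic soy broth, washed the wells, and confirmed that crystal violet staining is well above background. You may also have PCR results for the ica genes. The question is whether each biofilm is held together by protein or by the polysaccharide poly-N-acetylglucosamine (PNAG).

1. Prepare replicate wells, matched buffer controls, and known PNAG-dependent and PNAG-independent strains, so that you can recognize real detachment.
2. Apply dispersin B (20 µg/ml, 30 minutes, 30°C). This is the essential test because it cleaves PNAG. The customary periodate treatment can leave PNAG-dependent S. epidermidis biofilms intact even when its positive control works, probably because the backbone remains uncut.
3. Give separate wells proteinase K (100 µg/ml, two hours, 37°C). This tests protein dependence, which can coexist with PNAG dependence.
4. Stain, subtract blanks, and calculate removal as 100 × (1 − treated/control).
5. Run an anti-PNAG dot blot, since carrying ica does not prove production.
6. Record sensitivity to both enzymes as mixed, to dispersin B alone as PNAG-dependent, and to neither as unresolved. Protease sensitivity alone indicates PNAG independence if the blot is negative. Otherwise, PNAG is present with no demonstrated structural role.
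7. Before trusting periodate locally, run it alongside dispersin B and look for blot-positive biofilms that it misses. Labs differ, and some find no resistance.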